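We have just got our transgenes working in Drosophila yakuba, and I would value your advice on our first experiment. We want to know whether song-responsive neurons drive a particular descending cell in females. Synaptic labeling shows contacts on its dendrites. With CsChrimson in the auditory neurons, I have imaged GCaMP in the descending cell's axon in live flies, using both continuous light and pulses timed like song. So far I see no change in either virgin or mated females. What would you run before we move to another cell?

I would repeat the experiment with inhibition blocked, looking at the dendrites. In a living brain, inhibitory input can hold a connected cell below detection, and making the light more like song may never overcome that.

Begin by moving your field of view to the labeled contacts. Keep the axon as a separate measurement, because it can remain equivocal when the dendrites clearly respond. Keep virgin and mated females in separate groups, and check your stimulation on an established target if you have one.

Collect a reference recording in carbogenated saline. Give four trains separated by 20 s, each lasting 5 s and made of 10 ms red pulses at 40 Hz. If the dendrites respond clearly, you can skip the drugs.

Otherwise, switch to saline containing 150 µM picrotoxin and 50 µM CGP54626, wait 15 minutes, and deliver the same trains in that solution. This is the heart of the plan. The first drug blocks GABA-A receptors and glutamate-gated chloride channels, and the second blocks GABA-B receptors, so make sure your connection does not itself rely on them. Include a condition with picrotoxin raised to 300 µM. The amounts are borrowed from one melanogaster connection and need checking in your species. Tetrodotoxin and excitatory antagonists can wait until you have something to block.

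You will probably see spontaneous flashes once inhibition is lifted. To avoid mistaking them for transmission, put females without retinal or the driver through identical baths, adding animals without the contact if possible. Accept only activity tied to stimulus timing.

Express the traces as (F − F0)/F0, averaging from 10 s to 0.2 s before onset for F0. Measure the area from onset to 1 s after the train, relative to the second preceding it. Average each female's trials, collect roughly 10-20 females per group, and apply Mann-Whitney tests with Holm correction.

A drug-dependent response that controls lack would support a functional but suppressed pathway, and you should present it with the saline data. It would not show that the link is monosynaptic, where inhibition acts, or that mating gates it. Another blank result would still not rule the connection out.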